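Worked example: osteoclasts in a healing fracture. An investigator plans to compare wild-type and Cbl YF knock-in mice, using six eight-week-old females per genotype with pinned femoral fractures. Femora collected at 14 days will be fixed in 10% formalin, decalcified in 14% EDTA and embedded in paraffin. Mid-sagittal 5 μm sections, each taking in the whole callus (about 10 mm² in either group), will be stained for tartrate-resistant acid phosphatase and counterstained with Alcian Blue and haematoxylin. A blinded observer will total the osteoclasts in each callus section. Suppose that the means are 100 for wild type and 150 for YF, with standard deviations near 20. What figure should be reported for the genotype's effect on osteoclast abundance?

What your observer counts is the number of enzyme-positive cell profiles in a slice, so the question is what could raise that total if osteoclasts were no more abundant.

A larger callus would do it, but the YF sections would need about 50% more area. Both groups have about 10 mm² and the whole callus is counted, so that explanation fails. The totals correspond to about 10 and 15 cells per mm². Differing proportions of bone and cartilage might help explain why the counts differ, but would not alter the abundance per callus area.

The stain also marks mononuclear precursors and some macrophages, and weak staining can hide true osteoclasts. Counting multinucleated positive cells on bone or mineralized cartilage surfaces deals with most of the first problem. EDTA preserves the enzyme reasonably well, and identically processed wild-type sections would have to lose a third of their cells from view relative to YF to create this gap. That is unlikely for such intensely staining cells.

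Larger cells are also cut more often. For a cell roughly 30 μm across in a 5 μm section, however, the YF diameter would need to approach 50 μm to account for the whole difference. Such enlargement should be conspicuous, and nothing given suggests it. With no real difference in abundance, you would expect both means to be similar, with a standard error on their difference of about 12.

Report a 1.5-fold, or 50%, increase in osteoclasts in YF callus at day 14. That is 150 versus 100 per section, or about 15 versus 10 per mm². The difference is 50 cells per section, with a 95% confidence interval of roughly 24 to 76, and the ratio's interval is roughly 1.2 to 1.9. This describes abundance and does not establish that more bone is being resorbed.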